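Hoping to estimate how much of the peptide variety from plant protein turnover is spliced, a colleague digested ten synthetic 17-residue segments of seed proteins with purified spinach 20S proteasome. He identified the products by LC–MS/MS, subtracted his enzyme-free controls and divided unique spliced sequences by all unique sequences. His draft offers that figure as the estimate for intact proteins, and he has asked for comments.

Base the estimate on internal products, and report separately those containing a substrate's first or last residue in either partner. Short peptides overrepresent these terminal products, which are roughly half spliced against about 13% for internal ones, so pooling probably overstates splicing in proteins. Those levels may not hold for spinach, so check both classes with longer substrates too.

Enzyme-free controls can also miss synthesis impurities that resemble splices once digested. Look for faulty precursors in the undigested peptides, reject products sharing their junctions, and reproduce key products from an independent synthesis.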